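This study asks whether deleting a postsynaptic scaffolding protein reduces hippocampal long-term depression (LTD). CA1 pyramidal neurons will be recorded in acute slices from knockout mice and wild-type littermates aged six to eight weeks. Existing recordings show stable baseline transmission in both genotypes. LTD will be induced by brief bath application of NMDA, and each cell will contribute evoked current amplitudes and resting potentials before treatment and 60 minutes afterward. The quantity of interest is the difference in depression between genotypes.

The comparison depends first on which neurons reach the final measurement. NMDA followed by simple washout can cause irreversible depolarization, probably because retained agonist acts on receptors no longer blocked by magnesium. If one genotype is more vulnerable, excluding lost cells could create or hide a difference in LTD. Induction will therefore be terminated with an antagonist.

1. Slices will be perfused at 3 mL/min and 32°C. The carbogenated medium will contain 1.3 mM MgCl₂ and 1 mM sodium ascorbate, together with, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose and 2 CaCl₂.
2. Following baseline, treated slices will receive 20 µM NMDA for 3 minutes, immediately followed by 100 µM APV for 5 minutes and then medium alone. A separate primed line with a matched delay will supply the APV.
3. Each genotype will have time-matched controls receiving only the APV step. Additional wild-type slices will receive APV throughout induction to verify receptor dependence.
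4. Pilot recordings will check for sustained repolarization and wild-type depression of roughly 30%. Failed recovery will prompt a check of APV arrival time. Absent LTD will prompt a search for early APV or carryover.
5. Every cell that begins treatment will be accounted for, with failures to repolarize reported by genotype and treatment.
6. Depression will be calculated as 100 × (1 − final amplitude/baseline amplitude). The primary estimate will be the treated-minus-control difference in knockouts minus the same difference in wild types, from a model that accounts for cells sharing a mouse.

The induction settings are workable, but their optimality and the protection provided by each component are unestablished. Recovery in the knockout will consequently be checked directly. If losses remain unequal, the genotype estimate will be reported as applying only to recovering neurons and as potentially biased by selection.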